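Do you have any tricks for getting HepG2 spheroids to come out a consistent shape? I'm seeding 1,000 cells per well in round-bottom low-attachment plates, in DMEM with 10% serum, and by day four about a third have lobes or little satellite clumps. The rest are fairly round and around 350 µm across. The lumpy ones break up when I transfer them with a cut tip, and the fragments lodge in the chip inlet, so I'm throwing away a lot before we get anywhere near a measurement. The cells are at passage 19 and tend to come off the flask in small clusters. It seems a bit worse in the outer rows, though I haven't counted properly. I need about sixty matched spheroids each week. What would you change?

I'd start with the clusters coming off the flask, because each can compact separately and become a lobe or satellite. Harvest at about 70% confluence, rinse with calcium-free PBS, and give the cells 5 to 10 minutes in TrypLE or trypsin at 37 °C without knocking the flask. Pipette 10 to 15 times with a P1000, pass through a 40 µm strainer, and count afterwards. Aim for at least 90% single cells, and remix the reservoir every row or two.

Next, spin the seeded plate at about 200 g for 3 minutes so that everything collects in one place, and leave it undisturbed for three days. Avoid touching the well bottoms with tips, as scratches let cells attach. Filter the medium too, since stray fibres make odd shapes.

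The outer rows are probably suffering from evaporation. Fill the perimeter with PBS and use 150 to 200 µL in the inner wells. That leaves sixty per 96-well plate, so seed two plates and select by imaging, for example within 10% of the median diameter and with circularity above 0.85.

For transfer, swap cut tips for manufactured wide-bore ones, which have smoother edges, and rinse them with 1% BSA. Let each spheroid sink to the opening and touch it to the liquid in the inlet, with almost no dispensing. Settling them briefly through a dish of clean medium first leaves loose fragments behind.

Next week, compare your current preparation with strained and spun cells on the same plate, and look at 24 hours. Several aggregates per well point to seeding. If they start round and become lobed later, they are more likely budding as they grow, so use them on day three or seed 500 cells. If they remain fragile, try about 0.25% methylcellulose during formation. Passage 19 alone wouldn't worry me, but if these changes fail, test for mycoplasma and thaw an earlier vial.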